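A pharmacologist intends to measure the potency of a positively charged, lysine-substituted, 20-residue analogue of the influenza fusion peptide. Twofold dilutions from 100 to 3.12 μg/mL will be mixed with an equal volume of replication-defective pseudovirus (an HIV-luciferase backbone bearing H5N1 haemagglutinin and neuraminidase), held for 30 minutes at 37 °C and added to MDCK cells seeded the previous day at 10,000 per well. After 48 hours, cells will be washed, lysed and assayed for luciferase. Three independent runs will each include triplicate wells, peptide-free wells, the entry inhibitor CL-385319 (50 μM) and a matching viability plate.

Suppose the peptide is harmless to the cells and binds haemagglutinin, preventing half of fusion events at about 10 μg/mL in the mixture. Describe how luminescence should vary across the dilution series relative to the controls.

Because the pseudovirus cannot spread, luminescence should be roughly proportional to successful entry events. Dividing by the peptide-free signal cancels the efficiency of reverse transcription, integration and expression, provided that the peptide leaves those steps alone.

An effect on the HIV backbone would not cancel, and neither the viability plate nor CL-385319 would expose it. To shift the midpoint even twofold, however, it would have to remove roughly a quarter of the remaining signal at 5 μg/mL. The backbone enzymes are enclosed by the viral envelope during preincubation and later work inside cells, and nothing given suggests that the peptide reaches and inhibits them. Haemagglutinin binding already accounts for inhibition in this range. A VSV-G pseudotype would help demonstrate specificity, but there is no reason to predict a different curve.

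The concentration scale also matters. Adding an equal volume of virus turns the 100 to 3.12 μg/mL series into 50 to 1.56 μg/mL in the mixture, which still brackets the midpoint well.

Luminescence should therefore rise steadily as the peptide is diluted. Assuming simple one-site inhibition, rough values are 17%, 29%, 44%, 62%, 76% and 86% of the peptide-free signal at mixture concentrations of 50, 25, 12.5, 6.25, 3.12 and 1.56 μg/mL. Half-maximal signal should fall between the third and fourth dilutions, near 10 μg/mL in the mixture (20 μg/mL before mixing). CL-385319 should give a low signal, which the highest peptide dose approaches, while viability stays near 100% throughout.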